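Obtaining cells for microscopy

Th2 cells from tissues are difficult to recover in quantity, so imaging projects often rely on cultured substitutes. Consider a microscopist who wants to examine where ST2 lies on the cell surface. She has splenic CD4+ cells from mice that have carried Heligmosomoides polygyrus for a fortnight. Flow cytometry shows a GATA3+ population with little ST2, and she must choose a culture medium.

The customary choice, Th2 polarization supplemented with IL-33, serves her poorly. In cells that infection has already primed, anti-CD3/CD28 depresses both the percentage and total of ST2+ cells. She should instead provide only human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL) in complete RPMI, on uncoated plastic, for five days. Roughly half the Th2 cells should then display ST2 and resemble tissue residents. Neither IL-4 nor anti-IFN-γ is required, and TSLP enlarges the harvest only if IL-25 is also supplied.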